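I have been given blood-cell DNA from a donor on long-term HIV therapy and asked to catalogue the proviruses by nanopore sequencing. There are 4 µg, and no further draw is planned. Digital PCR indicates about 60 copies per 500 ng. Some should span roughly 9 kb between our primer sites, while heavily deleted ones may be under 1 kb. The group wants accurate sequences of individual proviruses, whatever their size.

So few molecules will need about forty cycles after tagging. My first impulse is to guess per-cycle gains for short and long products, raise their ratio to the fortieth power, and conclude that I must fractionate. But that compounds a guess, and it is far too pessimistic for PCR divided into short, purified rounds. Fresh reagents and removal of primer artifacts probably keep long templates going, though the mechanism is unproven. Fractionating would cost molecules I cannot replace, so this is my plan.

1. I will set up six independent 50 µl LongAmp Taq reactions, each with 500 ng of DNA and outer primers, run six cycles, and clean with 1.0× beads.
2. I will tag both ends in two cycles with nested primers carrying unique molecular identifiers (UMIs) and universal tails, then clean with 0.9× beads in a buffer favoring fragments above 1.5–2 kb.
3. The decisive part is **four rounds of ten cycles** with universal primers, extending for ten minutes at 65°C. All tagged product enters round one. Between rounds, I will clean with 1.0× beads, elute in 30 µl, and move 10 µl into fresh mix.
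4. I will look for multiple bands reaching full length, remembering that brightness reflects mass, and calculate ligation input as fmol ≈ 1,515 × ng / mean bp.
5. After sequencing, I will set filters to keep my shortest target, group reads by UMI pair, discard chimeric pairings, and aim for about 15 reads per consensus.
6. I will merge similarly sized sequences above 99.5% identity, since pre-amplification gives one provirus several UMIs. Only recurrence across reactions indicates multiple original copies.

I should recover about one copy in eight, and primer mismatches will hide some variants. The spare DNA can supply a small limiting-dilution set for comparison with my deduplicated lengths. Agreement would not prove unbiased abundance, but I will fractionate only if long products are actually missing.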